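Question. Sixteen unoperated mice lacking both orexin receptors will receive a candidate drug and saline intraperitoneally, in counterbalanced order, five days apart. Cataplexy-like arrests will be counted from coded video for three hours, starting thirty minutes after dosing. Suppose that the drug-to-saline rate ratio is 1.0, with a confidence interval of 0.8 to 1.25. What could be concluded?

Model answer. Order effects are the obvious concern, but counterbalancing spreads them across both treatments.

The control also involves handling and dosing just before measurement. If that alone suppressed the behaviour, an effective drug would have little left to remove. This happens with pontine cannulation plus vehicle infusion, which can eliminate about 95% of arrests, probably through stress.

Such masking requires a depleted baseline, however. These mice have no implant, and intraperitoneal saline leaves arrests near their usual dozen per three hours. The ordinary reading therefore holds. Report the ratio against saline, and conclude that at this dose and over this period the drug is unlikely to reduce arrests by more than about a fifth.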